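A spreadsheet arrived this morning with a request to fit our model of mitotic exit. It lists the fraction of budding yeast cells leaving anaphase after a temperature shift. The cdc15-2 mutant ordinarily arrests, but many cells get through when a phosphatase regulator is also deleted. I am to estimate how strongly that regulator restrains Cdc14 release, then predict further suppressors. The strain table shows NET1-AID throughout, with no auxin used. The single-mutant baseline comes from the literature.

My fitted parameter will absorb whatever separates the double mutant from the baseline. At present that includes both the deletion and the tag on Net1. Since Net1 holds Cdc14 inactive, having less of it could bypass Cdc15, and every prediction would inherit my misattribution.

Can I assume normal Net1 because nobody added auxin? I cannot, as a degron alone may leave only about a tenth of a protein, with or without TIR1. Cells with working Cdc15 might conceal a loss that matters greatly to arrested ones. A single background correction would therefore fail too.

Here is what I need before fitting.

1. I will enter NET1-AID as a separate genetic change in the model.
2. I will request blots of uninduced tagged and untagged cells at matched cell cycle stages. Only an antibody to Net1 itself can give me their abundance ratio.
3. I will ask for exit fractions from wild type, cdc15-2, the deletion and the double, each with both NET1 alleles. This matters most, and tagged cdc15-2 and the untagged double should come first.
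4. I will compute D = f(double) − f(cdc15-2) within each background, where f is the fraction exiting. My error bars will reflect independent cultures.
5. A convincingly positive untagged D lets me credit the deletion. Escape in tagged cdc15-2 means the tag suppresses. If escape needs both changes, my model must reproduce that dependence.
6. Before encoding a dosage mechanism, I will ask whether replenishing Net1 reinstates arrest, or whether weakening its expression another way produces escape.

Should the untagged D be zero, I must not automatically drop the regulator. Its loss could affect other targets that block exit separately, and testing that would require disabling the second route.

I have no evidence yet that this tag is harmful, and the tenfold figure comes from just one different protein. If the blots and mutant phenotypes agree between backgrounds, I can fit as requested.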